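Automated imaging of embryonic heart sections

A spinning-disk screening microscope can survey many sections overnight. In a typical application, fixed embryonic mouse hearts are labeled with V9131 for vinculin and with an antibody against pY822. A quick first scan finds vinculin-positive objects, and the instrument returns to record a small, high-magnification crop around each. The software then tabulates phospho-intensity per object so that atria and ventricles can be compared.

Target the scan on alpha-actinin instead, and save whole cardiomyocytes. In this tissue, most pY822 lies in cytoplasmic puncta that V9131 leaves unlabeled, perhaps because a conformational change conceals its epitope. Vinculin-guided cropping therefore loses signal that no later analysis can recover.

Measure background-subtracted pY822 across each cell in single optical planes. Locate junctions with N-cadherin, and express localization as mean junctional intensity over mean cytoplasmic intensity. Authenticate puncta by their absence from non-phosphorylatable Y822F tissue or, less conclusively, by phosphatase treatment and a second phospho-antibody. Do not require overlap with V9131.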